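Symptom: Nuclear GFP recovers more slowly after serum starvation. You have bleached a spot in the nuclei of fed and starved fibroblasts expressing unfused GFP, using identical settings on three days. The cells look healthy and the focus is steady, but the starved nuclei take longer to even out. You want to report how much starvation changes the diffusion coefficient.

Most people first apply the software's one-component formula. However, a slow pool of just a few percent can depress that estimate with no change in fast diffusion. Refit each condition using a simulation that includes your true bleach length and the gap before imaging. Begin with one component. Evidence for slow free GFP is mixed between labs, so test your own cells by averaging residuals across nuclei and examining the first frames. Add a slow pool only if it cures a repeatable misfit, then make separate comparisons of fast D and slow fraction.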